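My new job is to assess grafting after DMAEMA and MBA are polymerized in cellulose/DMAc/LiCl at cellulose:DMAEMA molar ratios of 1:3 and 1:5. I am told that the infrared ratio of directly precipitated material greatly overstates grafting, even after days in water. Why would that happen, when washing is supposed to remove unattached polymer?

The cause is known. PDMAEMA forms its own microgel particles, around 30 µm wide, and they give most of the ester signal. Being crosslinked, they cannot dissolve in my wash water. When spun down, they show no cellulose by infrared. What is unsettled is whether the smaller signal left behind comes from grafts.

So I need to act before adding water. I'll make a fivefold dilution in DMAc/LiCl, centrifuge for 10 minutes at 1,448 × g, and put the supernatant through a 10–16 µm sinter. I'll read 1724/897 cm⁻¹ on the washed, dried precipitate from that filtrate.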